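Give the denoiser ICA-AROMA the same brain scan twice, and it can remove different components, because it starts randomly. The differences can reverse a ranking of cleaning procedures, yet resampling participants from one run never reveals them.

Similarly, a test of attention to shapes versus details can be consistent within a sitting but unreliable a week later, probably because temporary states last throughout a sitting. Each internal check freezes something that matters.

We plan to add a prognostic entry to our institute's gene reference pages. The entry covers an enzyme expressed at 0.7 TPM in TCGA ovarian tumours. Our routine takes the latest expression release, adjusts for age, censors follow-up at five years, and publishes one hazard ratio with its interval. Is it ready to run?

This interval also comes from one version of the measurements, so it cannot reflect variation between versions.

- The single run or sitting matches the single expression release.
- The internal check matches the Cox interval.
- A new seed or day matches a different pipeline, since simply rerunning this one would change nothing.

The entry could sound too certain in either direction, probably because sparse counts are sensitive to read assignment.

Amend the routine first. Evidence is sparse, but a faint gene's standard quantifications can correlate near 0.4 and disagree on prognosis. Download STAR and legacy RSEM, nominate one as primary, and retain their common patients. Measure agreement, standardize each, and run identical Cox models. Publish both per-standard-deviation hazard ratios with their intervals, the correlation and the pipeline names.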